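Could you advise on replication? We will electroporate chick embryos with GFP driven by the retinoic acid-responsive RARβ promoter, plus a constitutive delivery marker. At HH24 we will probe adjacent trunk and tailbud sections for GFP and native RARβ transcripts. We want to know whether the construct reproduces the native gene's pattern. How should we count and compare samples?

A single downstream response can miss activity that takes another route. Some RNA-cutting Cas13d enzymes, for instance, disturb many genes while sparing the ribosomal RNA used to monitor their damage. RARβ similarly understates retinoic acid signalling in the late tailbud, so mapping that signalling calls for Crabp2, checked by blocking the pathway there.

Your sections may well miss signalling too, but that cannot change whether two expression patterns agree. Where native RARβ is faint, a faithful construct should be faint.

Keep your probes and treat each embryo as one replicate. Start with about ten across three sessions, score only regions carrying the delivery marker, and report agreement region by region.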